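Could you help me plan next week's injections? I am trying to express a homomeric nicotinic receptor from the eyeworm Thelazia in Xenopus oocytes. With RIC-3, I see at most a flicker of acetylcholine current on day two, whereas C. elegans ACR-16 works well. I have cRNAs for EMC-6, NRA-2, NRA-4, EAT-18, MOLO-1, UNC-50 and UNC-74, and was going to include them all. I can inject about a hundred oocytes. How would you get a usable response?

Give each candidate its own group. Helpers that rescue a receptor individually can reduce or erase its current together, so a failed seven-protein mixture would not tell you whether any member works. This applies even to NRA-2 and NRA-4, which are usually regarded as partners.

1. Prepare five groups of about twenty oocytes. Use receptor plus RIC-3 as the baseline, then baseline plus NRA-2, baseline plus NRA-4, baseline plus EMC-6, and your working ACR-16 control. NRA-2 has the best support. Your remaining four candidates are low priority.
2. Inject 12.5 ng of each cRNA in a total of 50 nL.
3. Record 12 to 15 oocytes per group with 100 µM acetylcholine. Expect a rescue to give variable currents of tens of nanoamperes.
4. Compare groups on the same day and continue to at least day three. On day two you may see only half as much current.
5. Confirm the best group in another batch. This advice rests mainly on one receptor and its chimera, so your ranking may differ.
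6. Add further proteins to the winner individually. Combinations sometimes help, but keep one only if it beats the best single addition. If every single addition fails, try pairs. Equalize total RNA with an unrelated cRNA so that you can distinguish interference from overloaded translation.
7. If currents remain too small for concentration-response curves, replace the large intracellular loop with that of a well-expressing relative and repeat the screen. This may raise current severalfold, but pooling can suppress a chimera too.
8. If you use that chimera, also make the reciprocal swap and compare it with the well-expressing parent. The broad agonist profile may survive while EC50 values and Hill slopes shift about twofold and relative responses to agonists such as DMPP change. Report the chimera's pharmacology as approximate.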